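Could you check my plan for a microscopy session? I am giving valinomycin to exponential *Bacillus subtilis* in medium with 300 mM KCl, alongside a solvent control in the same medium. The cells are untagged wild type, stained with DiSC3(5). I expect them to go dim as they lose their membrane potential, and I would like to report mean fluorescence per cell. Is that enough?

Yes, go ahead with mean intensity. Expecting signal to disperse goes wrong with a reporter such as MurG-GFP, which follows fluid membrane domains and collects in large foci when valinomycin clusters them. In that case you would need to examine the remaining small foci and the cytosol.

Your reporter is DiSC3(5), a cationic dye that accumulates because of the potential and leaves when it collapses. Image both samples with identical settings, subtract background, and compare mean fluorescence per cell across independent cultures. Read dimming as depolarization.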